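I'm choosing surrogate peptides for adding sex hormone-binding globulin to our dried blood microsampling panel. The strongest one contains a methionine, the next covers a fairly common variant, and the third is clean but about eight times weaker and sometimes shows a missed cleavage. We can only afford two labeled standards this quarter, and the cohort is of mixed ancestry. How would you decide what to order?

I'd order the clean peptide and the methionine peptide. The variant peptide would read about half in heterozygotes and be absent in homozygous carriers, creating a bias that could track ancestry.

Make the clean one your quantifier, provided it is measurable at the low end. Before ordering, digest dried samples from a few donors with low SHBG and look for a CV below about 15 to 20%. Run a digestion time course too, perhaps 2, 4 and 16 hours, following the missed cleavage form. A small, steady fraction is tolerable, but an ordinary heavy peptide won't correct a variable one. A version with native flanking residues can help if it's affordable.

Use the methionine peptide as confirmation, and monitor both its oxidized and unoxidized forms. Oxidation varies with drying and storage, and a standard added later can't correct for that. If the clean peptide proves too weak, make this one the quantifier, either after showing that oxidation stays low in stored samples or by deliberately oxidizing sample and standard together with peroxide and checking that conversion is complete.

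Check both candidates in gnomAD across your ancestry groups and in UniProt for glycosylation sites before paying. You can also monitor both forms of the variant peptide without standards, which helps explain discrepancies if your consent covers inferring genotype.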